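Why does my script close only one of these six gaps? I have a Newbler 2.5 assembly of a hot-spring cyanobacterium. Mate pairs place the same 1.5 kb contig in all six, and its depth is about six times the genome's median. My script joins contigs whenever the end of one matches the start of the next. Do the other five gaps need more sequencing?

They probably do not. That depth suggests six copies collapsed into one contig, whose tip may continue into the flank of the gap you closed. At the other five sites, the alignment would stop before the contig ends, so your script would reject a true overlap.

Search the 1,000 bases facing each gap against all contigs using BLASTN on both strands. Begin with identity above 95% and an E-value below 1e-10, judged only over the aligned stretch. Keep correctly oriented hits heading into the gap even if the repeat has an unmatched tip. No length cutoff is established for tips, so look at each and check whether it matches the flank of your closed gap.

Once the path connects both sides, remove the disagreeing tips, keep each site's own flank, and merge with every overlap counted once. Merely loosening your script could copy one site's flank into five others, and concatenating would duplicate the overlaps too.

Finish by comparing fill lengths with the mate-pair estimates and remapping the pairs to find weakly supported joins.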